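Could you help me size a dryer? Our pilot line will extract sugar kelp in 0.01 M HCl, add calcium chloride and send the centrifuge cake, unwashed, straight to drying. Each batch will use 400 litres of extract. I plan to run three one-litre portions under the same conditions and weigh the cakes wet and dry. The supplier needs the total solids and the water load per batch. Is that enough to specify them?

Yes, weighing gives you what the supplier needs. Pellet weight becomes doubtful when it is reported as alginate yield. Calcium pellets from such dilute sugar kelp extracts measure low in mannuronic acid, so that label would probably credit you with too much alginate.

You are asking for the total load entering a dryer. Everything in the cake will enter it, whatever its chemical identity, and anything left in the supernatant will bypass it. Sugar analysis would change neither number.

Keep the bench cakes unwashed, as they will be on the line, and match the pilot centrifuge's dewatering as closely as you can. Weigh each wet, dry it to constant mass and weigh again. Multiply the mean dry mass per litre by 400 for solids per batch. Multiply the mean wet-minus-dry mass by 400 for the water load, and divide by the allowed drying time for the evaporation rate.

Add your normal design margin and send the supplier those figures, describing the material as CaCl₂-precipitated solids.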